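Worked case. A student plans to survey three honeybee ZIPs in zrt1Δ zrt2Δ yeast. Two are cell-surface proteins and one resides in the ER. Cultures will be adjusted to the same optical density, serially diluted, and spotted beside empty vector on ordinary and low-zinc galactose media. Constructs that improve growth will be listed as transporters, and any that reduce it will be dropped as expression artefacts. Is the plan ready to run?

Unequal inocula, the familiar weakness of spot tests, are taken care of by matching the densities. Less obvious is that one scoring rule covers proteins drawing on different sources. Import from outside adds to a cell's supply. Release from an organelle rearranges that supply, and can upset the balance on both sides of the membrane. A protein may then impair growth precisely because it works.

The rule suits the two surface proteins, but could give a false negative for the third. An ER/Golgi ZIP is capable of slowing uptake-deficient yeast. One might guess that the emptied organelle is to blame, but the apparent cause is an excess of zinc in the cytosol. Since this picture rests on indirect readouts of a single transporter, it is a possibility to check for the bee protein.

The student should keep ordinary complementation for the surface ZIPs and amend the rule for the ER protein, so that reduced growth is entered as unresolved. That strain and the vector control then go onto galactose plates with and without 20 µM TPEN, with the dose reduced if the control is struggling. TPEN binds zinc within cells, and should offer no relief from a mere expression artefact. A high-zinc plate is a weaker test, as further decline could reflect two independent injuries. The deciding observation is whether the ZIP strain itself grows better on TPEN than off it. If so, the construct stays in the survey, with a result consistent with zinc transport into the cytosol.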